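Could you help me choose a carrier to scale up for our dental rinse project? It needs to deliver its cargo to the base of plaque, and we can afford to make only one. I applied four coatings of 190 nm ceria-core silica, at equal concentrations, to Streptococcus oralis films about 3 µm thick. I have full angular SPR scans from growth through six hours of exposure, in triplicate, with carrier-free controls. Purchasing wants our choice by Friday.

The natural first move is to order the carrier with the greatest resonance angle gain, but that could waste your budget. The sensor sees only the lowest 300–400 nm of plaque. Loosening there can outweigh the added particles for something like eight hours, so good and poor carriers may all show falling angles. Base Friday's choice on reflectivity at the dip minimum, which increases when particles scatter or absorb light near the gold.

Start with scans that have not been individually normalised. Fit each dip locally for minimum reflectivity R and angle θ, and verify that both were level before dosing. Subtract each value at injection from the later values to get ΔR and Δθ, then subtract the carrier-free changes at matching times.

Next, plot both against time. Your leading candidate is the carrier with the largest and fastest sustained increase in ΔR, provided its advantage exceeds control and replicate variation. Do not reject it for a negative Δθ. Also plot ΔR against Δθ and look for upward travel, without demanding a positive slope. Skip waveguide tracking, because that faint feature may be lost as the total internal reflection edge rounds.

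Before ordering, take confocal stacks of the top two candidates. A coating that merely restructures plaque can also lift R, and this approach has too little validation to assume it transfers to your species. As a further check, fit a Fresnel model with basal and bulk layers. A rising imaginary refractive index in the basal layer supports the ranking, although heterogeneous films will fit poorly.

If the instrument is free, run those two for 24–48 hours and look for θ climbing above its starting value. Scale up the carrier whose ΔR lead is backed by imaging. If the two overlap within replicate variation, report a tie on penetration and decide on cost or cargo release.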